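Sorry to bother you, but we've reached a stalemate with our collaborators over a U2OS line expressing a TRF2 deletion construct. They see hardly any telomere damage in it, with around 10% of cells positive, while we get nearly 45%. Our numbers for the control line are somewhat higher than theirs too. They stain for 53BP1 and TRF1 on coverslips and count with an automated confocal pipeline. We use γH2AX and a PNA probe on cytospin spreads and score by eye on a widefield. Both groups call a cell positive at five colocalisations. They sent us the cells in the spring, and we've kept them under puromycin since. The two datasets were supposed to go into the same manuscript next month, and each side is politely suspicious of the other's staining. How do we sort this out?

You could both be right. Assuming you score metaphases on your spreads, you are comparing mitotic cells with their mostly interphase population. Partly deprotected telomeres can pass into mitosis and show up clearly there, and colcemid arrest can add more. That normally takes about four hours, but some TRF2 basic-domain mutants appear to deprotect sooner, so even a brief treatment may not reflect interphase damage. Scoring by eye on a widefield may also raise your counts, which would fit your higher control, and a cutoff of five can turn a modest shift into a large difference in positive cells.

I'd work through it in this order, which should take about two weeks:

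1. Exchange raw images and counts per cell now. Score their images blind by eye, and have them score yours. If their numbers rise, check the pipeline's spot thresholds and whether the stacks cover the whole nucleus. If yours fall, agree on a stricter overlap rule. U2OS cells use ALT, so decide how to treat telomere clusters and extrachromosomal signals too.

2. From one flask per line, prepare untreated coverslips and your usual spreads. Stain coverslips with each lab's markers and put both sets through their pipeline. If both are low and the spreads stay high under agreed scoring, cell cycle stage is the likely explanation. If γH2AX/PNA is higher on coverslips too, it's the markers, as TRF1 staining can miss short telomeres. Include a TRF2 knockdown as a positive control.

3. Alongside that, make spreads after no colcemid, 1 h and your usual treatment, if longer, using shake-off to collect enough mitoses. A rise with time means the arrest contributes. Your deletion may or may not shorten the lag, but suspect it if the line matches its control in interphase and exceeds it after only 1 to 2 h.

4. If the labs still disagree using the same assay, swap current cultures and thaw an early vial, because months apart can change construct expression. Compare TRF2 blots, test for mycoplasma and check STR profiles. If the cultures have diverged, both repeat from the same early stock under matched selection.

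For the manuscript, report interphase and metaphase results separately, each with its own control and full distributions from three experiments. If the deletion mainly affects protection in mitosis, your disagreement becomes a useful result.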